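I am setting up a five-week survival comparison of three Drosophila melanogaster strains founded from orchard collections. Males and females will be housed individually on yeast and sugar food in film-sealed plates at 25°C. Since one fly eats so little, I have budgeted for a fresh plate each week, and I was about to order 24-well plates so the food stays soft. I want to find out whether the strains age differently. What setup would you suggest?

Every death on your curves will come from the fly's own decline, its surroundings, or both. Under film, moist food releases water that gathers in droplets, and these seem more dangerous than drying food. Strains tolerate this unequally, so weekly changes could create a false ageing difference.

The most useful change is to move every fly on Mondays, Wednesdays and Fridays. Run fewer plates if that is too much work. Order the 96-well format, since larger wells bring no rescue and may be worse for old flies.

Dispense about 170 µL per well, and seal once the food is cool and its surface dry. Slit a cross above each well so you can aspirate flies into matching positions without anesthesia. Keep temperature uniform with fans and even lighting.

At each move, note droplets and any wet or stuck corpses. The evidence covers only males of a few strains, and condensation is the suspected cause. Before relaxing the schedule, pilot every strain and sex for all five weeks, comparing both intervals with vials. Let the most sensitive group set everyone's interval.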